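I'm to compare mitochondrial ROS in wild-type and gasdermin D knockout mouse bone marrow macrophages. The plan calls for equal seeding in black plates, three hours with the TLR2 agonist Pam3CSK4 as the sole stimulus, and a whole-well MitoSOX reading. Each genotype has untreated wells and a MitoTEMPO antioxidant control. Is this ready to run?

I'll be summing signal over two populations that differ in their capacity to die. When a treatment destroys cells in just one group, they stop contributing, and that group's response looks too small. After inflammasome activation, wild-type macrophages would burst and could falsely match the knockouts. I would then want wells with and without 5 mM glycine, to stop rupture while leaving pores active, and a check that lactate dehydrogenase release was equalised.

But that requires something to set off pyroptosis. A few hours of Pam3CSK4 only primes these cells, and no second signal follows. Neither genotype has reason to burst, so glycine would have nothing to prevent.

I'll run it as written, loading 2 µM MitoSOX for 30 minutes at 37°C, washing gently and reading at 510/580 nm. After subtracting blanks, I'll express each genotype relative to its own untreated wells.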